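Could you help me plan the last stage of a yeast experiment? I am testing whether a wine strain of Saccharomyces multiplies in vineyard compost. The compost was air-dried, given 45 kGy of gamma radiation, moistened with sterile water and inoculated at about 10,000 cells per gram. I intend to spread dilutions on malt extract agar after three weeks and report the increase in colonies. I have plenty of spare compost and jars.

Use the spares for three jars without yeast, moistened, incubated and handled like the rest. Dry compost may hold living microbes even after 45 kGy, and once wet they can multiply and be counted as your strain. Plate both sets at the start, weekly and at the end, keep the plates at least a week, and state the detection limit. Check each colony type by strain-specific PCR. Blank controls and confirmed colonies justify using the totals. If the controls grow, autoclave moist compost in its jars, retest it and start again.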